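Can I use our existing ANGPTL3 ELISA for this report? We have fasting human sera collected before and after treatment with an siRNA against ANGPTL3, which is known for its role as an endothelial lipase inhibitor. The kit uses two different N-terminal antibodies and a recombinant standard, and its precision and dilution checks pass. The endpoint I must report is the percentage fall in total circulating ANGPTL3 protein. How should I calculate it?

Most ANGPTL3 in human serum appears to be full-length monomer, and a two-epitope sandwich counts it along with trimers. That becomes a problem when someone wants the amount able to inhibit endothelial lipase, because inhibition requires trimers. They would need an assay using the same monoclonal for capture and detection.

Your endpoint is total protein. Monomers belong in that number, so your kit is suitable and you can proceed as usual.

1. Run each person's baseline and follow-up samples in duplicate on the same plate, with standards and a pooled serum control.
2. Read concentrations from the standard curve and multiply by the dilution factor.
3. Rerun any low samples at a smaller validated dilution. Flag those still below the quantification limit instead of entering zero.
4. Calculate each person's percentage fall as 100 × (1 − follow-up/baseline).
5. Summarise the paired changes with a confidence interval, comparing them with controls if you have any.

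Label the result as the reduction in total ANGPTL3. You do not need an additional assay to support that statement.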